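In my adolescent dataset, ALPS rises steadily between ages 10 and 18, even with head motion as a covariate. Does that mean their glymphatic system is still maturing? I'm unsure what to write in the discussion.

Not on its own. You have shown that the index rises with age, but white matter maturation is the more likely explanation. Myelination, axonal packing and fibre organisation all change through adolescence, and ALPS will rise if diffusivity in its denominator falls, even with no change in fluid transport. Adjusting for motion doesn't address that.

Before writing, plot the four component diffusivities against age. Falling Dyy in the projection fibres and Dzz in the association fibres would favour tissue maturation. A selective rise in Dxx would be more compatible with a perivascular contribution, though left-right crossing fibres could produce it too, even in voxels that look pure blue or green. If Dxx drives the trend, also try ROIs that avoid voxels where the middle eigenvalue exceeds about 1.8 times the smallest. Confirm that this empirical cutoff flags known crossings in your adolescents, and report both versions, since it can also remove real signal. Then see how much of the age effect survives adjustment for sex, brain size and white matter FA and mean diffusivity, preferably measured outside the ALPS ROIs. Check ROI placement in the youngest and oldest participants as well, especially if you used an adult template.

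For the discussion, you could write: "The ALPS index increased with age between 10 and 18 years after adjustment for head motion. Because the index is sensitive to white matter microstructure and fibre geometry, this may reflect ongoing white matter maturation. A contribution from developing perivascular function is possible, but clearance was not measured directly." If each child was scanned once, describe these as age differences rather than individual change.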